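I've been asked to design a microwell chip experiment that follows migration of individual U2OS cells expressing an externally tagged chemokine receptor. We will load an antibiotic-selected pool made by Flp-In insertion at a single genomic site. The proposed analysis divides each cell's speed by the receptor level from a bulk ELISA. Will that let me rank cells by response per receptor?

That denominator assumes equal expression. Flp-In delivers it for some receptors, but GPR18 pools in HEK293 cells vary widely and include cells with nothing detectable. Should our U2OS pool do likewise, my ranking would confuse receptor abundance with responsiveness.

I'll stain the tag on chilled live cells, set background with untransfected parental cells, and plot individual intensities, counting by nuclei to include dark cells. With one tight positive peak, I'll keep the bulk denominator. With a broad spread or negatives, I'll try staining the tracked cells, separate out the negatives and use each positive cell's own signal.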